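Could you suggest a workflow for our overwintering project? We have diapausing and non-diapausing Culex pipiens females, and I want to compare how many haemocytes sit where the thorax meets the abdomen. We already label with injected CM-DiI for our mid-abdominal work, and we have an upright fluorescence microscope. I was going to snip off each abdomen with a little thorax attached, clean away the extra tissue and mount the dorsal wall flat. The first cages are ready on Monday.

Count the junction in whole mosquitoes, before you cut anything. CM-DiI is selective for haemocytes in an intact animal, but snipping and cleaning would tear flight muscle, which then takes up dye and obscures the cells beside it. Do not rely on fixing or rinsing to prevent this.

Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the junction. Keep the female alive for 20 minutes at 27°C, then chill her. Secure her back upwards on a slide, with the wings aside and no pressure on the thorax. Promptly focus through the cuticle and count between fixed landmarks, confirming nuclei where you can.

Deep cells and those under dark cuticle may still escape you, so check that visibility is comparable in diapausing and non-diapausing females, and prepare both alike.

I cannot give you a correction factor for dissected Culex. To see your own loss, dissect some counted females, subtract each recount from its intact count, and look for fibres that have become bright.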